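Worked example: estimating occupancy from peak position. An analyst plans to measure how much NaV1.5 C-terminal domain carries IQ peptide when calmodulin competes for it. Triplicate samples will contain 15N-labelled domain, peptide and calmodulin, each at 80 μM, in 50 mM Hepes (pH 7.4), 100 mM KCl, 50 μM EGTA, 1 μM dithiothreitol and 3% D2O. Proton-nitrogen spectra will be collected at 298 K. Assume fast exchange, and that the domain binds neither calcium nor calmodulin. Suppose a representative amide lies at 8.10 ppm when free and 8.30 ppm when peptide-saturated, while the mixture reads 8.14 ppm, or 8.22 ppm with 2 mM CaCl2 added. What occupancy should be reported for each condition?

I start with what reading occupancy from peak position requires. The method was developed for soluble molecules exchanging rapidly between two states, each with a fixed chemical shift, so that the observed peak is their population-weighted average. Does this sample have those properties? Fast exchange is given, only the domain is labelled, and it binds neither calcium nor calmodulin. With calmodulin competing for the peptide, the domain is therefore either free or peptide-bound. What remains is whether adding calcium moves the endpoints.

Amide shifts can be sensitive to pH, and EGTA releases about two protons when it binds calcium. Could acidification explain the 0.08 ppm change? There is only 50 μM EGTA, so it can release about 0.1 mM protons. Hepes at 50 mM, close to its pKa, has a buffer capacity of roughly 28 mM per pH unit, giving a fall of about 0.004 units. Even an unusually sensitive amide moving 1 ppm per pH unit would shift only 0.004 ppm, or two percentage points of occupancy. Any protons released by calmodulin would be similarly well buffered, so I can dismiss this explanation.

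I also consider the salt itself. Adding 2 mM CaCl2 raises the ionic strength by about 6 mM on a background above 100 mM. Without calcium binding to the domain, I would expect shifts of a few thousandths of a ppm at most, far short of the observed change.

I can therefore interpolate across the 0.20 ppm span. Without added calcium, occupancy is (8.14 − 8.10)/0.20, or 20%, and with calcium it is (8.22 − 8.10)/0.20, or 60%. I would report those values, corresponding to 16 μM and 48 μM peptide-bound domain. They indicate that calmodulin competes less effectively for the peptide when calcium is present.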